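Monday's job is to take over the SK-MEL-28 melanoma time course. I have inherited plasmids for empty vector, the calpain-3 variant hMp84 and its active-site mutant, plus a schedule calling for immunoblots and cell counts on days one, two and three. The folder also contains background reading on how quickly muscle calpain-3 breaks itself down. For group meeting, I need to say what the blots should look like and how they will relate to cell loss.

The reading concerns a different isoform in a different tissue, so I need to separate two sources of cutting. Our mutation takes away self-cleavage. Whatever the cell's own enzymes do should continue.

For day one, I'll therefore predict two solid, comparable 84 kDa bands with matching fragments, the main one around 60 kDa, possibly paler in the mutant. I still expect cell loss almost entirely with the wild type, so fragmentation won't be my readout of harm. This is provisional: the melanoma evidence is qualitative, no second protease has been identified, and our line may differ.

I'll harvest all three groups together and blot floaters separately, or detachment could pass for protein degradation by day three. For each lane I'll compute fragments over fragments plus full-length. No change in the mutant favours other proteases, a partial reduction favours both routes, and any band it lacks depends on hMp84 activity. I also need duplicate wells lysed straight into denaturing buffer, and a substrate assay to confirm that the mutant is dead.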